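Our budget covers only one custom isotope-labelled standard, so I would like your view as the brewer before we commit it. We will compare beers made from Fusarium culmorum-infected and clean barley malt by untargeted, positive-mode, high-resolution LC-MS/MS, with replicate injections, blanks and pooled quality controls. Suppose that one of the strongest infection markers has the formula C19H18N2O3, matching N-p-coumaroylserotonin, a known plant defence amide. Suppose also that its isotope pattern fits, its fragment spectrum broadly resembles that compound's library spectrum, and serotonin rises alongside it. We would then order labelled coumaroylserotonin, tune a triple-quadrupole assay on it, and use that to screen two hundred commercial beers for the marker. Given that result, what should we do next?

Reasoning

Malting and brewing give us several ways to misread this peak. Carryover or instrument drift could mimic an infection marker, but the blanks and pooled controls should expose those. Losses to spent grain, trub and yeast could reduce a fairly hydrophobic amide, yet we would have detected the marker in finished beer, so enough evidently survives.

The harder question is what else the barley sends along with the same formula. Accurate mass near m/z 323.139 and the isotope pattern establish composition, which every isomer shares. Infected cereals make a range of amides from cinnamic acids and indole amines. Coumaroylserotonin has one hydroxyl on its acyl ring and another on its indole. Move the first oxygen to the amine half, and we have a cinnamoyl amide of a doubly oxygenated tryptamine, still C19H18N2O3. Barley can make defence compounds of that kind, so this is a realistic competitor.

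Would the other evidence separate them? Both could yield indole-containing fragments and broadly similar spectra. A coumaroyl group should give m/z 147.044 and a cinnamoyl group 131.049, but an overall resemblance does not tell us which is present, and positional isomers could share even those ions. Rising serotonin adds little, because infection stimulates tryptophan metabolism generally and would raise either candidate alongside it.

If we tuned on the wrong compound, the triple quadrupole would follow its transitions at its retention time. The labelled standard would look excellent in all two hundred beers while the real marker went unmeasured, and our only custom synthesis would be spent.

We should hold the order and buy inexpensive unlabelled N-p-coumaroylserotonin first. Misidentification is a substantial risk, although the assignment could still prove right. We would run it alone and spiked into the infected-malt beer, requiring one coeluting peak and matching fragment ratios at the same collision energy. A match justifies the labelled standard, while a mismatch means establishing the marker's structure before spending the money.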